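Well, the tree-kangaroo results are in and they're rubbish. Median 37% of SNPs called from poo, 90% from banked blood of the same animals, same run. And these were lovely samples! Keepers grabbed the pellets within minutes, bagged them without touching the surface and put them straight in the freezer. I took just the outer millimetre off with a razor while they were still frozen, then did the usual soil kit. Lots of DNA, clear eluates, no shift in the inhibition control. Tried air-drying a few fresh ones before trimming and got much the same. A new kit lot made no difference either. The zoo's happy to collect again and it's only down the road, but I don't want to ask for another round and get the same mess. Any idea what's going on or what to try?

My bet is freezing or drying the pellets and then trimming them, which can lose most loci even from perfect samples. Host cells sit in a very thin surface film, so even a millimetre is probably mostly microbes and plant matter. That fits high yields, no inhibition and no change with drying. Wash the cells into lysis buffer before freezing instead.

This is unproven in tree-kangaroos, so I'd test it before asking for a full round:

1. Run a short host nuclear qPCR on existing extracts against a dilution series of blood DNA. Few host copies despite high total DNA would confirm poor recovery.
2. Get three fresh droppings from each of three animals, and compare your current method with washing and swabbing within each deposit. Give keepers roomy tubes holding the kit's starting volume of lysis buffer (800 µL CD1 for PowerFecal Pro). They should promptly add one firm pellet, shake without breaking it, remove it and freeze the liquid at −20°C. Soaking alone does little, so standardise the shaking. Rolling a buffer-moistened swab over the fresh surface is the less consistent fallback.
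3. Within a month, put washes straight into the kit's first step, with an hour at 65°C and seven minutes of full-speed vortexing. Elute in 100 µL and concentrate to 50 µL. Digest swabs with proteinase K at 56°C, use a blood and tissue kit and elute in 50 µL. Recheck inhibition.
4. Genotype in duplicate, and choose by call rate, including the worst samples, and agreement with blood. Total yield may fall.

If host DNA is already plentiful, check for longer targets failing or off-target reads swamping the libraries, and run faecal samples in their own pool. If it stays scarce, pool several washes or swabs and use targeted preamplification, or hybridisation capture for sequencing libraries.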